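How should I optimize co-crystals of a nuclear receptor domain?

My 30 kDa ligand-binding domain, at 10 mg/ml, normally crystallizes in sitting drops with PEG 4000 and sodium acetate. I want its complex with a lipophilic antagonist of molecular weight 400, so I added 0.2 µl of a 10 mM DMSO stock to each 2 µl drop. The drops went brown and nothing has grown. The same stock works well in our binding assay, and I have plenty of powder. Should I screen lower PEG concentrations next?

Try a different stock solvent first. The brown material may well be your antagonist. Once the DMSO is diluted elevenfold, you are asking a salty, mostly aqueous solution to hold nearly millimolar compound, probably far more than your assay needed. The resulting precipitate can prevent crystals from growing. A surfactant can rescue such drops, probably by carrying the compound in micelles after dilution.

1. Combine 250 µl Cremophor EL (also sold as Kolliphor EL), 245 µl ethanol, 400 µl PEG 400, 5 µl of 1 M Tris-HCl pH 8.0 and 100 µl water. This makes 1 ml of 25% Cremophor, 24.5% ethanol, 40% PEG 400 and 5 mM Tris.
2. Dissolve dry antagonist in it at 10 mM. The microliters needed per milligram are 100,000 divided by the molecular weight, so you need 250.
3. Mix 1 µl protein with 1 µl of your usual reservoir, add 0.2 µl of the new stock, and seal over that reservoir. You start with about 0.9 mM ligand, a nominal sixfold excess, although micelles may reduce the free amount.
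4. Put matching DMSO drops on the same plate. For both solvents, include drops lacking protein and drops lacking ligand.
5. Read those controls first. Precipitate with no protein present implicates the antagonist's solubility. Precipitate with no ligand present suggests that the receptor dislikes the solvent or reservoir.
6. Calculate an omit map from any crystals you collect, since they could contain receptor alone.

Resist simply diluting your present stock. That may clear the drops while leaving the pocket partly empty, so save it until you have tried changing the vehicle.

Support for this formulation is anecdotal, and nobody should assume that every ingredient is necessary or that the ratios are ideal. Judge it by how it behaves in your own drops.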